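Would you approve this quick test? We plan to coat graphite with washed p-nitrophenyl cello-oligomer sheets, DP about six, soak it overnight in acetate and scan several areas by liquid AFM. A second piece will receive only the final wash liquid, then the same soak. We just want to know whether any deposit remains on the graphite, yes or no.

Most people would worry about mistaking dirt or graphite steps for product, but your blank covers that.

I also notice that you are viewing an assembled material on a surface that may reorganise it or favour certain forms. These particles do look soft and round on graphite, and track poorly, although they appear as rigid sheets of similar height on mica. That spoils measurements of outline and width, and it may well happen in your scans. However, a rounded, streaky deposit is still a deposit, and retention on graphite is the very thing you are asking about.

Run it as written. Use gentle tapping, with identical settings and scan sizes on both pieces. If raised features recur across the coated piece and are absent from the blank, your answer is yes.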